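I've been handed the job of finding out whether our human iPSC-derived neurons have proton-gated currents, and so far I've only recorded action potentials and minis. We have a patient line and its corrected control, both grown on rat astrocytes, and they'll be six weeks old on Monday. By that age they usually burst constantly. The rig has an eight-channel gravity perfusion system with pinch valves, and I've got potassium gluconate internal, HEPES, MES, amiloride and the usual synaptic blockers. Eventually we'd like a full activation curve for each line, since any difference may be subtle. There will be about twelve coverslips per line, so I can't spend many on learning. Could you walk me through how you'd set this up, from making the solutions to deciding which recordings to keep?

1. Prepare saline containing (mM) 140 NaCl, 4 KCl, 2 CaCl2, 1 MgCl2, 10 glucose, 10 HEPES and 10 MES. Silence bursts with 10 µM CNQX and 50 µM picrotoxin, adding 50 µM D-AP5 if needed. Avoid DL-AP5, whose L isomer potentiates the proton-gated channel ASIC1a near pH 7.0 and could distort your curves.

2. Titrate last, filling the channels with pH 7.4, 7.0, 6.8, 6.6, 6.3, 6.0, 5.5 and 6.0 with 100 µM amiloride. Practise switching with an open pipette and diluted saline, aiming below 100 ms.

3. Pilot one coverslip per line at -70 mV with your gluconate internal, applying pH 6.0 for three seconds every minute, then testing amiloride.

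4. For curves, shuffle steps between pH 6.0 references, interleaving lines blind.

5. Keep cells with stable series resistance below 20 MΩ and reference drift below 20%. Count healthy nonresponders too, and confirm differences across three differentiations.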